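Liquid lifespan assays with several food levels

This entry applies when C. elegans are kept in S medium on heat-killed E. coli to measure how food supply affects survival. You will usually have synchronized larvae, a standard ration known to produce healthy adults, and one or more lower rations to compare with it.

1. **By default, lower the food only after maturation.** Rear on the standard ration, then wash and divide the young adults. Larvae that would tolerate a roughly thirtyfold dilution of live bacteria can enter dauer when heat-killed food is simply halved, so allowing extra days is insufficient.
2. Keep heating time, temperature, storage and worm density fixed, as each may alter how much food is enough.
3. Before any restriction from L1, pilot 200, 100, 75, 50 and 25 percent rations with live-food counterparts. Support for the twofold limit is slight, so measure your own.
4. Tally adults daily for about seven days. Test thin, dark, non-pumping larvae in 1 percent SDS, because survival distinguishes dauers from slow growers.
5. Accept only rations that bring almost every larva to adulthood, because escapers are unrepresentative. Otherwise dilute less, raise the baseline or follow step 1.
6. Avoid casual fixes, since peptone can shorten life and live bacteria can metabolize test compounds.
7. Confirm maturity in all groups before scoring, and requalify each batch, because preparations can differ.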